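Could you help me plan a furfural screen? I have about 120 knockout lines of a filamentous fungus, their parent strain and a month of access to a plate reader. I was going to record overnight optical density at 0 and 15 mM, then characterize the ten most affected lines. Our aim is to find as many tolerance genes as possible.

Shortlisting by optical density can lose knockouts whose sensitivity appears only on agar. How often is unknown, so run all 120 both ways. Use the parent to choose moderate and strong doses per format, trying 15, 30 and 60 mM. Spot equal inocula in independent triplicates, with untreated controls, and follow radii for several days. Divide each line's treated/untreated extension rate ratio by the parent's, looking for values below one. Score germination and lag separately. Keep every line that is reproducibly more sensitive than the parent on any measure.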